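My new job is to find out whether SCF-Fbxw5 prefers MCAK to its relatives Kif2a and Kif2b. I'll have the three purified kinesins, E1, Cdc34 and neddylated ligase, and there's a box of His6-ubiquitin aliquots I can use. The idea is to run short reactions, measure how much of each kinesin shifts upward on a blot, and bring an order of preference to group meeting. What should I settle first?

The ubiquitin matters most. MCAK is a good substrate that looks poor with His6-ubiquitin, with either Cdc34 or UbcH5b. Using that box could give me a misleading order, so I need untagged.

Each tube gets 75 µM of it, plus 0.2 µM kinesin, 170 nM E1, 0.25 µM Cdc34, 0.05 µM ligase and ATP. I'll sample across 15 minutes at 30°C, probe for the kinesins and compare them before they plateau, with minus-ligase tubes as background.

Is switching sure to work? For MCAK, it's known to give much faster modification. For the other two, no, I can't promise stronger ladders. They may simply be poor substrates, and the effect isn't established for them. Positive charge on MCAK might repel the tag, though that idea is untested, or the His6 construct or preparation might just be less active all round.

I don't have to resolve that to choose a reagent, since both explanations point to the same one. All three kinesins will get untagged ubiquitin.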